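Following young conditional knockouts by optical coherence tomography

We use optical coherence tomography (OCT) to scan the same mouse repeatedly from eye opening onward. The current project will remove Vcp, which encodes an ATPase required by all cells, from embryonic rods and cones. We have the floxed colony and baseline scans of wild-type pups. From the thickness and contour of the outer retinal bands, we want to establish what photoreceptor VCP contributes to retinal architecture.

A scan shows where the retina is misshapen, but it cannot show which tissue's defect bent it. Attribution depends on where Cre acted. The 12-kb promoter Crx-Cre looks suitable, yet it also deletes in the retinal pigment epithelium (RPE) and parts of the brain. With an indispensable gene, it can give whorled retinas and sick pups even when a more restricted deletion would leave flat layers that lack outer segments.

1. Obtain the 219-kb BAC-Crx-Cre, with written confirmation of the construct. This bacterial artificial chromosome line has no detectable RPE activity. No image processing can make up for the wrong driver.
2. Section eyes from a tdTomato reporter cross. Require labeled photoreceptors and unlabeled RPE, and check bipolar cells because they express Crx too.
3. Pair Cre-positive flox/+ animals with flox/flox mates. If the loci are unlinked, one pup in four is a knockout and one in four is a Cre-negative flox/flox control.
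4. Stain sections for VCP, since inner retinal protein can hide the deletion in a lysate.
5. Reserve littermates for histology and electron microscopy at postnatal day 9 (P9). Scanning starts too late for this stage and cannot resolve basal bodies, connecting cilia, or new discs.
6. Add electroretinograms near P15 and histology near P17, because later measurements may reflect only cell loss. A poor response does not vouch for the driver, as either line can cause one.
7. Weigh pups and inspect their teeth at each session. Stunting, malocclusion, or whorls call for a search for deletion beyond the neural retina. Healthy heterozygotes prove little, because one allele can cover for stray deletion. If knockouts seem unaffected, consider compensation by a related protein.

Support for this choice comes from a single gene pair. RPE damage is a plausible source of whorls, but Cre timing or efficiency may contribute, so keep the reporter check in every project.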